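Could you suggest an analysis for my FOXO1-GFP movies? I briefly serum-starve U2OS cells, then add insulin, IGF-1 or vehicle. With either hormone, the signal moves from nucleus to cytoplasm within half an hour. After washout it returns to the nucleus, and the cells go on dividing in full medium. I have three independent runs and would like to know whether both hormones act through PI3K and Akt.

Test the shared pathway directly. Treatments that kill cells can release nuclear proteins indiscriminately, and would call for imaging a related protein under each one. Your cells reimport FOXO1 and keep dividing, so that concern does not apply.

Calculate the cytoplasmic share of total background-subtracted fluorescence in each cell, average within runs, and compare each hormone with vehicle. Then repeat with a PI3K inhibitor, an Akt inhibitor and a FOXO1 mutant lacking the Akt phosphorylation sites. If these prevent both responses, attribute the movement to that pathway.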